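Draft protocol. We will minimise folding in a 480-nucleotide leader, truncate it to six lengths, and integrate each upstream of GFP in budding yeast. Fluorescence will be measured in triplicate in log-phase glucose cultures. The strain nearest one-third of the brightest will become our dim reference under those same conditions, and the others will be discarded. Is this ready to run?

Comments. These constructs differ in more than size, because whatever an optimiser favours accumulates as more of its sequence is kept. Avoiding base pairs can enrich C-rich motifs reported to repress yeast translation, which probably exaggerates the cost of a long leader.

That may well happen here, but you are drawing no conclusion about length. A strain dimmed by motifs serves as well as one dimmed by distance, since you will keep the very strain you measured. Go ahead as drafted.

1. Build the six truncations without screening for motifs.
2. Measure them under the intended conditions.
3. Keep the strain closest to the target brightness.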